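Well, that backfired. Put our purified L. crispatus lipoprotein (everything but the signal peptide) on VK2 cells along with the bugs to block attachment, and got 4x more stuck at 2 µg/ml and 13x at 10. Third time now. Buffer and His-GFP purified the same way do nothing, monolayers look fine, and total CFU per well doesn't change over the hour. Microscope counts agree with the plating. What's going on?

Your protein is probably reattaching to the bacteria and bridging them to the cells, swamping any blocking. Check binding to each separately by flow cytometry, with antibody-only controls, or pretreat each and wash before combining.

If it binds both, express just the predicted ligand-binding domain, trimming the N-terminal region first. Confirm it binds VK2 but not bacteria, then run it at 0.1 to 10 µg/ml alongside your current protein and His-GFP. Blocking would support a role in normal attachment, which enhancement alone doesn't show. Fab fragments and coated beads are fallbacks.

If the pattern doesn't fit:

1. It may form oligomers or aggregates. Run size exclusion and retest the monomer.
2. It may clump the bacteria, though steady CFU argues against that. Check by microscopy without VK2 cells.
3. It may make VK2 cells stickier by activating them. Enhancement on fixed cells would largely exclude this.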